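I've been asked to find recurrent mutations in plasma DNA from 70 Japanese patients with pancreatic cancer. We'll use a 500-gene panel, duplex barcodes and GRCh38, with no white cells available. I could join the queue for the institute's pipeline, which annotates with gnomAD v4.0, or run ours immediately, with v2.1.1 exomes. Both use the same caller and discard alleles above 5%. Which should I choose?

Sequencing error is what everyone fears in plasma, but the duplex barcodes deal with most of that on either route.

What strikes me is that I'll be defining tumor variants by elimination. Whenever a category means "everything I couldn't find on a list", each hole in the list adds a false member, and a generous threshold can't help where there is no number to compare with it.

Plasma carries the patient's inherited alleles too. If v2.1.1 lacks a common one, I'll see it in patient after patient and may credit it to the cancer. In East Asian tumor exomes on GRCh38, v4.0 can remove around a quarter more variants, probably owing to differences in liftover, calling and coverage. For this panel I can only suspect a similar gap.

I'll wait for the institute's pipeline, since the release can matter even at 5%. I won't read an empty field as rarity there either. I'll normalize the calls, preserve missing values, and exclude anything above the cutoff in current exomes, current genomes or a Japanese panel. To measure the release effect, I'll annotate identical calls with both exome versions and calculate 100 × (new removed − old removed) / old removed, then split the gain by variant type and by whether the old entry was missing or merely low.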